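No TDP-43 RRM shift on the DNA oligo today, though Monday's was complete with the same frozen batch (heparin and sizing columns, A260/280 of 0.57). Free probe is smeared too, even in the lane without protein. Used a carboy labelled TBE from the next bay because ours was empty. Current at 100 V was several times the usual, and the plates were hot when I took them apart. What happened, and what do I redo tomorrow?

The carboy almost certainly held the wrong strength of buffer, most likely 5x or 10x TBE stock. Several times the usual current at the same voltage means much higher conductivity, and the resulting heat and ionic strength would both disrupt the complex and smear the DNA. A different or wrongly made buffer would do the same. Since the protein-free lane smeared too and this batch worked on Monday, there is no reason to remake the protein.

Tomorrow, make fresh TBE at Monday's strength from a known stock (0.5x is about 45 mM Tris, 45 mM boric acid and 1 mM EDTA). Rinse the tank, cast a new gel with that buffer, and replace anything else made from the carboy. Set up fresh reactions with a new aliquot, including probe alone and the concentration that shifted completely on Monday.

Pre-run at 100 V for 20 to 30 minutes, and load only if the current is normal and the plates are cool. If it is still high, check the dilution and power supply settings. If free probe runs sharply but the shift is still missing, remake the binding buffer and try another aliquot.

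Ask the next bay what is in the carboy, or compare its conductivity with your fresh buffer, and get the strength written on the label.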